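Anyone preparing soil fractions would assume that a well-rinsed sample is a better sample. I've been reading why it isn't. Washing separation salt out of the mineral fraction removes organic carbon too, probably by dispersing particles and dissolving organic matter. Leaving it unwashed avoids this. The general point I take is that whatever a cleanup discards may include the quantity of interest.

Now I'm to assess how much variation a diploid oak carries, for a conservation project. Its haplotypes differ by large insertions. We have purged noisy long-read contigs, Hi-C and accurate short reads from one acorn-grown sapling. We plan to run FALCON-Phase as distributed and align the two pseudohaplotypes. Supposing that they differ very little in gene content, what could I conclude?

I'd be judging variety after a step that favours sameness, and such a step makes any collection look more uniform. Mincing is my rinse, and haplotype-specific sequence at haplotig ends is the carbon going down the drain. I couldn't conclude that the oak's haplotypes share nearly all their genes. The software also has a complication with no soil equivalent: pseudohaplotypes copy the primary wherever there is no haplotig, adding false agreement.

FALCON-Phase preserves only the stretch of each haplotig that aligns, so tens of megabases could go unnoticed. I'll edit placement to keep every placed haplotig from position zero to its last base, still positioned by alignment. I'll take a Merqury baseline from the short reads and repeat it on both phases together, expecting completeness to fall only slightly. Only then will I assess gene content, aligning unzip-style haplotigs against the phased primary assembly.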